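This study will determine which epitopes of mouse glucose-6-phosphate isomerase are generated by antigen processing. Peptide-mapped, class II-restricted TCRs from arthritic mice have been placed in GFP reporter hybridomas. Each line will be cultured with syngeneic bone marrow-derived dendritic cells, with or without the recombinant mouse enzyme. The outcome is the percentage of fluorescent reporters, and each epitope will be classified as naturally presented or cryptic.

Conventional scoring requires a rise over unloaded dendritic cells, but these make the enzyme and may already present it, masking genuine responders. We will therefore apply class II blockade or isotype (10 µg/mL) to unloaded and loaded cultures, testing syngeneic monocytes alongside. We will report loaded minus unloaded, and unloaded isotype minus unloaded blockade. Lines with high, blockable baselines will be retained and scored on monocytes if those are quieter. Because evidence for this effect is limited, attributing a baseline to the enzyme will require knockdown in the presenters.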